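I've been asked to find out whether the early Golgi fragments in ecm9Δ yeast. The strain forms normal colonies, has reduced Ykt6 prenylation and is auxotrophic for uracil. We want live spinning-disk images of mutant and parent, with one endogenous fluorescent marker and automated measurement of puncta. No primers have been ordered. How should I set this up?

Whatever I choose, I'll be hanging something large on a native protein in an already compromised cell. Bulk can hinder a protein's contacts, and a modest loss may show only when demand is high. I remember a Toxoplasma kinase whose fluorescent degradation tag, probably through its size, spoils gliding before degradation is even triggered, although the line remains useful in other assays.

My reflex would be Anp1 or Mnn9. But these build the wall, and Ykt6 serves the trafficking they rely on. Slight weakening by a tag is probably why ecm9Δ fusions can be unobtainable, healthy colonies notwithstanding. Independently of tagging, both are depleted from this mutant's Golgi, so my software could miss faint fragments and understate the change.

I need a marker outside that pathway, which also excludes their sugar supplier, Vrg4. I'll order primers for Yol107w with C-terminal 3×EGFP, already tolerated in this mutant, and transform both strains alongside a SEC7 control. Before trusting the automated counts, I'll check colocalization with Anp1 in the parent and measure total and punctate fluorescence in both.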